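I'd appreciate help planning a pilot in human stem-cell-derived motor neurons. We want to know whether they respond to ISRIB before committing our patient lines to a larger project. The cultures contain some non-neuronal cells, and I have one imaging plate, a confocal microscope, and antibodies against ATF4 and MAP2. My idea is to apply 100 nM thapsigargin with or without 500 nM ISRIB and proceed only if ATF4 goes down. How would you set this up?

Add a protein synthesis measurement before you make that decision. In cultured embryonic rat cortical neurons at your doses, ISRIB partly restores translation but hardly reduces ATF4, so your rule would reject a working drug. That result differs between labs, and it isn't established whether it extends to human motor neurons. Test both outputs in your own cells.

1. Assign replicate wells to vehicle, thapsigargin, and thapsigargin plus ISRIB, keeping the solvent equal. Make two sister sets from the same differentiation, one for each readout.

2. Treat the translation set for five hours. A workable assay is then to label for 30 minutes with 50 µM homopropargylglycine in methionine-free medium, keeping each well's treatment present.

3. Fix those wells, detect the label by click chemistry, and measure its intensity in individual neurons. Use identical imaging settings across conditions.

4. Fix the other set at six hours and stain for ATF4 and MAP2. Quantify ATF4 in the nuclei of MAP2-positive cells. This keeps your non-neuronal cells out of the average, but it cannot stand in for the translation wells.

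5. Compare thapsigargin with vehicle. You need to see translation fall and ATF4 rise before asking whether ISRIB reverses either change.

6. Compare stressed wells with and without ISRIB, separately for each output. Translation does not have to return to baseline for the drug to be acting.

If translation improves and ATF4 falls, ATF4 is a reasonable readout under these conditions. If neither moves, check the stock at the same doses in HEK293 cells, where active ISRIB suppresses ATF4. If translation improves while ATF4 stays high, count the neurons as responsive and move on to the patient lines with translation as your measure of drug activity.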